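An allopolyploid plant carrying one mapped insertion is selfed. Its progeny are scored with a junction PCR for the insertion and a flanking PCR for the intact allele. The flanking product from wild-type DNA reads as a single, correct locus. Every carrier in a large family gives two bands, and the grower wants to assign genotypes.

**Why might two bands mislead?** In homozygotes, both target copies are too long to amplify. Without that competition, a homeolog can yield a same-sized product that never showed up in wild-type DNA.

**What should the grower do?** The grower should sequence the carriers' own flanking bands and examine positions that separate the subgenomes. Target sequence supports hemizygosity, whereas consistent homeolog sequence marks a probable homozygote.

**What if every band is on target?** Homozygotes should make up a third of carriers, so their absence suggests an abnormal insertion. Another line is preferable.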